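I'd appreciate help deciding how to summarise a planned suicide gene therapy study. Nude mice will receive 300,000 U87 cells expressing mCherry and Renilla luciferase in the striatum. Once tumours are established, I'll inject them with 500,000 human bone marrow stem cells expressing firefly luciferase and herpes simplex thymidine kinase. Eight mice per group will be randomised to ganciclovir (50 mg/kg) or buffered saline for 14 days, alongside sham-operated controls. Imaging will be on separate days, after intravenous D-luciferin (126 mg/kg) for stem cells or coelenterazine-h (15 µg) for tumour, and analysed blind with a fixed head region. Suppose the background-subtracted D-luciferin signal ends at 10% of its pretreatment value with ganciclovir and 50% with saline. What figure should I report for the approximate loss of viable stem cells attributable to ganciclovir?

Let's follow the light from injection to detector. D-luciferin travels through the blood, enters the tumour and meets two luciferases. Could Renilla turn it over and make tumour cells look like surviving stem cells? Renilla uses coelenterazine through different chemistry and gives no meaningful light with D-luciferin. Its own brief signal will also have disappeared between imaging days, so we can dismiss that.

Inside the stem cells, firefly luciferase needs ATP and oxygen, and it turns over within hours, so dead cells contribute essentially nothing. Ganciclovir could, however, alter substrate delivery or light transmission by killing neighbouring tumour cells. To explain the whole result, light detected per living cell would have to fall fivefold relative to controls. A modest shift is more plausible, and even a 25% fall would only move our estimate from 80% to about 73%.

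Finally we reach the arithmetic. Background has been subtracted, and each mouse's baseline accounts for differences in initial engraftment. Saline animals lose half their signal anyway, so we cannot credit the drug with the full 90% decline. From 100 starting units we would expect 50 to remain, and we find 10, giving relative survival of 10/50, or 0.2.

We should report an approximately 80% loss of viable stem cells attributable to ganciclovir, relative to saline controls and estimated by bioluminescence. We can give the 10% and 50% values alongside it, noting that their 40 percentage point difference is expressed against the starting signal.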